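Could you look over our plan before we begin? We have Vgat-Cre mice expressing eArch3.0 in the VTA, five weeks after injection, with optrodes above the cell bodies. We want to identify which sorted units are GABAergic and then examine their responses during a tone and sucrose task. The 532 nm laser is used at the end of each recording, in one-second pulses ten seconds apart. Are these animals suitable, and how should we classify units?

Yes, use the mice you have. Opsin choice becomes a concern when these neurons must stay suppressed under minutes of continuous light. There, eArch3.0 can fade within a minute, and eNpHR3.0 is the better starting point. Your pulses last one second, and Arch is well suited to that job.

1. Count each unit's spikes during every pulse and in an equally long dark bin just before it.

2. Calculate the mean decrease from dark to light.

3. Shuffle the light and dark labels many times, recalculating the difference each time.

4. Accept a unit as light responsive, and putatively GABAergic, when its real decrease exceeds 95% of the shuffled differences.

5. Align the accepted units' task activity to tone onset and sucrose delivery.

Experience with these opsins differs across labs, and comparative evidence is sparse, so inspect your rasters to confirm that firing falls reliably across pulses. You need no prolonged illumination pilot for this question. Passing this test would not, however, validate a later experiment with the laser left on.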